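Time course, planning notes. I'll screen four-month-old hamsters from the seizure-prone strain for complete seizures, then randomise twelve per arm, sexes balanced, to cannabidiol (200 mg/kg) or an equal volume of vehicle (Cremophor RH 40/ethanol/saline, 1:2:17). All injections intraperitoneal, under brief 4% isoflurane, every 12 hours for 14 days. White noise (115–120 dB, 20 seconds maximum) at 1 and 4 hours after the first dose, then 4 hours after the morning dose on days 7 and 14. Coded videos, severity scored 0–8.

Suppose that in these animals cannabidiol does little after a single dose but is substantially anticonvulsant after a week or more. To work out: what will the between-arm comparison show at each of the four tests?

Your score reflects how far a sound-triggered seizure progresses, so anything that dampens that response could resemble drug action. The obvious candidates are the ethanol, isoflurane and repeated handling. Both arms receive all three, however, so if cannabidiol were inert their scores would move together. To hide a real effect, these factors would have to push control scores close to the floor.

That seems unlikely. The vehicle is 10% ethanol, so an assumed 2 to 5 mL/kg delivers roughly 0.15 to 0.4 g/kg. This modest dose might have a slight effect at one hour, but should be largely cleared by four and will not accumulate with twelve-hourly dosing. Brief isoflurane wears off within minutes. Animals screened for complete seizures and challenged with such a strong stimulus should keep scoring high.

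I also considered carryover between tests, since a seizure at one hour could leave animals less responsive at four. Three hours allows considerable postictal recovery, and because cannabidiol does little acutely under your assumption, both arms will have had similar first seizures. Any remaining refractoriness would therefore lower both similarly. The later tests are about a week apart, and the concurrent controls cover drift from repeated exposure.

You should see little or no between-arm difference at one hour and at four hours after the first dose, with both arms mostly having severe seizures. On days 7 and 14, the cannabidiol arm should score clearly lower than vehicle, with fewer complete seizures. Because three tests share the same four-hour interval after dosing, you can read this as an effect that emerges with repeated treatment, whether through drug accumulation or slower biological adaptation.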